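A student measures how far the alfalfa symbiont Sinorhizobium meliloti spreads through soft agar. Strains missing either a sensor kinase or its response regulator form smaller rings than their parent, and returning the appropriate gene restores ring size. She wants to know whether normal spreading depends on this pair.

1. Why is rescue insufficient?

Each mutant keeps one partner, which might hinder spreading when left alone. Returning the missing gene would end that interference as well as restore signalling.

2. What should she do?

She should delete both genes together and assay all strains side by side. Evidence on such interference is too sparse to predict the outcome.

3. How should she interpret the double mutant?

Small rings, rescued by both genes, show a requirement. If the confidence interval excludes a meaningful reduction, the pair is dispensable in this assay.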